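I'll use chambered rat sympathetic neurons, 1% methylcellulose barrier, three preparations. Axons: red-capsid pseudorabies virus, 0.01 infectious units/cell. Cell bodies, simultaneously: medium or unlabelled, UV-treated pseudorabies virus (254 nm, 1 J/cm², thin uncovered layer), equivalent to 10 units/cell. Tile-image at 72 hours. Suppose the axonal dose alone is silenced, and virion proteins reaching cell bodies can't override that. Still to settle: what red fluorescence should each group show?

Red signal bright enough for tile imaging requires new capsid protein expressed from the axonally delivered genomes. Incoming capsids are too few and faint, and the UV-treated virus encodes no label. With virion proteins unable to override silencing, that inoculum would need another route to turn cells red.

The main candidate is surviving genome activity, since a helper expressing viral activators could rescue the reporter. However, 1 J/cm² is 10,000 J/m², delivered without a lid or deep liquid to shield the virus. As a rough estimate, that leaves hundreds of lesions or more per 143 kb genome, including multiple hits in the long IE180 gene. Useful expression, or reconstruction through recombination among damaged genomes, is unlikely even at ten units per cell.

Leakage of red virus into the cell body compartment could also bypass axonal silencing. A properly sealed methylcellulose barrier and such a small inoculum make this unlikely, and it would affect both groups.

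Both groups should therefore show essentially background red fluorescence at 72 hours, with no spreading foci and no consistent increase from UV-treated virus across the three preparations. An occasional isolated red neuron would not change that reading.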